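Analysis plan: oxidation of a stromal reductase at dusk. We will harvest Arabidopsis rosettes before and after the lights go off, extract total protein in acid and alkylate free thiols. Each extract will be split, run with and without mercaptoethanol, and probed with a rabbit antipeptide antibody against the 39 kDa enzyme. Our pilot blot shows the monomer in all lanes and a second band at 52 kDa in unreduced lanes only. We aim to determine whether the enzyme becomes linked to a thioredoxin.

Treat the 52 kDa band as Rubisco large subunit (RbcL) until controls show otherwise. Omitting reductant can increase nonspecific signal on this abundant protein, so disappearance with mercaptoethanol does not demonstrate a complex. We will overlay the antibody image on the membrane's total protein stain, comparing position and shape, and check for accompanying monomer loss. Because evidence for this background is limited, and a real complex could comigrate, we will also run knockout extract without reductant. If the band persists there, it is off-target. Partner searches will wait until it is shown to contain our enzyme.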